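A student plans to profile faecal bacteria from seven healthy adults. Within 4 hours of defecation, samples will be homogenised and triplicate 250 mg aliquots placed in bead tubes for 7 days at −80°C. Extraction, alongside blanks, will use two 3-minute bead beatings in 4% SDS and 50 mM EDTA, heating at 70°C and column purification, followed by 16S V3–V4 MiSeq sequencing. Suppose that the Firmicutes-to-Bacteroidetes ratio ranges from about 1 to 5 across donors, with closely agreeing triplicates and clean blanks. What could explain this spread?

The first thing I would consider is whether freezing skewed recovery, since it can rupture some bacteria more readily than others. However, your aliquots are frozen in the tubes used for extraction, so released DNA stays in the sample. Degradation over a week at −80°C should be slight, and SDS and EDTA suppress nucleases if added before thawing. Storage would need to shift the ratio severalfold, and differently between donors, to create this spread. That is unlikely.

Incomplete lysis of tough Firmicutes could also give a reproducible bias that triplicates and blanks would miss. But six minutes of bead beating with strong detergent and heat is a thorough extraction. Any remaining bias could shift the exact values, but is unlikely to produce fivefold differences between similar communities.

The likeliest explanation is real variation between the donors' faecal communities, and a range of 1 to 5 is unremarkable in healthy adults. Diet, gut transit time, past medication and colonisation history could all contribute, although this design cannot separate them. Report the values as ratios of 16S reads from one stool per person, and look at which genera drive them, such as Bacteroides, Prevotella or Faecalibacterium.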